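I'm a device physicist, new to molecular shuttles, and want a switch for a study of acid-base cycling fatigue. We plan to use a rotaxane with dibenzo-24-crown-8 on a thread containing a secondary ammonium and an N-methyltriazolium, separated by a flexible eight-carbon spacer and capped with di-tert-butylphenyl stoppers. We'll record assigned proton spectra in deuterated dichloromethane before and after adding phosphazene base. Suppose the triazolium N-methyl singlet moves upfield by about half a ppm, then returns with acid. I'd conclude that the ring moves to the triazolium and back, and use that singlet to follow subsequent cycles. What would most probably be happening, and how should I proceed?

Dibenzo-24-crown-8 binds a secondary ammonium much more strongly than a triazolium, so the ring should start on the ammonium. Deprotonation leaves the triazolium as the best remaining station. A ring sitting there can hold its aromatic faces over the N-methyl group, making an upfield shift of half a ppm reasonable.

The flexible spacer could instead fold the triazolium against a ring that has not moved. However, a neutral amine offers little to hold that ring in place, and an alkyl chain presents no serious barrier to sliding. Deprotonation of the triazolium could also shift the singlet, but would remove its ring proton signal. Encirclement should move that proton downfield, so the planned assigned spectra already distinguish these cases.

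Repeated cycling raises a separate issue, because every cycle leaves phosphazenium salt in the solution. Ions pair strongly in dichloromethane, and accumulating anions can compete with the crown for both stations. The singlet could then drift without any molecular damage. This matters most with chloride or trifluoroacetate and much less with weakly coordinating anions. Excess strong base could also attack the solvent or triazolium during long waits, although brief, near-stoichiometric additions should keep that small. Neither effect undermines the interpretation of a clean first cycle.

The ring is very probably moving to the triazolium and back, and the singlet is a suitable reporter. Proceed by following its position and integral, titrating only enough base and acid to complete each switch. Use an acid with a weakly coordinating anion, ideally matching the original counterion, so that salt accumulation is less likely to be mistaken for fatigue.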